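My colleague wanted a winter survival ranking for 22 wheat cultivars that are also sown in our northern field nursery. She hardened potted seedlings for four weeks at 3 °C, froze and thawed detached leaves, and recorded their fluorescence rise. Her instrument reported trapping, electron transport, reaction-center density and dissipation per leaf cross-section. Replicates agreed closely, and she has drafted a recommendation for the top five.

These seedlings never experienced frost before the assay. Leaves hardened only above freezing can give repeatable readings that say little about survival, although evidence on chamber hardening is thin.

She should rerun the test on undamaged nursery leaves in late winter, following prolonged frost. Using cultivar means, she should then confirm that trapping, electron transport and reaction-center density each correlate negatively with dissipation. If so, higher values of those three suggest greater hardiness. Positive or mixed signs call for later sampling. Whole-plant regrowth should back her final recommendation.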